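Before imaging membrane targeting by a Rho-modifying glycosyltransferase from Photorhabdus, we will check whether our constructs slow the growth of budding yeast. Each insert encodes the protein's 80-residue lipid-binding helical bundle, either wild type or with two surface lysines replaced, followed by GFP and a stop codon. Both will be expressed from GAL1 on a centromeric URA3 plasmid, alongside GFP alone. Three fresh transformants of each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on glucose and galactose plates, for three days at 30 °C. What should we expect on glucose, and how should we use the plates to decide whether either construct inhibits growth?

We start with glucose, which strongly represses GAL1. The cells should make almost none of any of the three proteins, so we expect similar growth down all the dilution series. Those plates tell us whether we spotted comparable numbers of viable cells. Could leaky expression have selected for tolerant variants beforehand? With tight repression, a low-copy plasmid and fresh transformants, there is little opportunity.

Now we move to galactose, which does more than induce our inserts. It is a poorer carbon source, and cells coming from glucose lag before they can use it. Smaller colonies there are therefore expected, but the GFP strain undergoes the same switch. Washing removes carried-over glucose, and three days normally gives ample time for induction and growth. Uracil selection, continued on the plates as usual, prevents cells that lose the plasmid from taking over.

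What about the proteins? Strong GFP expression imposes some burden, which GFP alone also controls for. Our inserts contain only the lipid-binding bundle, so they cannot glycosylate Rho. An abundant bundle could still mask lipids or crowd the membrane, but that is exactly the kind of effect we want to detect. The lysine replacements might alter abundance as well as binding, which would limit a mechanistic interpretation, but we are only asking whether each construct, as we will use it, slows growth. The imaging will show whether it is expressed.

So we first confirm comparable growth on glucose, then compare each fusion with GFP alone on the same galactose plate. Consistently smaller colonies, or growth ending one or more fivefold steps earlier across the three transformants, indicates inhibition. A deficit on both media points instead to loading or a sick transformant. Growth matching GFP means no inhibition at the resolution of a spot test.

We see little risk of this design misleading us, and we can go ahead as planned.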